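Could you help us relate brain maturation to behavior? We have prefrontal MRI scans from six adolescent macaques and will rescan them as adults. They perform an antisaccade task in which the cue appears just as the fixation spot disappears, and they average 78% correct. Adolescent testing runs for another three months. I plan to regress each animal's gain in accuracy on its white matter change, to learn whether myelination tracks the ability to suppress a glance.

That regression could credit suppression for gains caused by fewer lapses or later responses, because average accuracy blends all three. Your timing rarely samples capture, which peaks about 100 ms after the cue.

While the animals are still adolescent, make fixation offset the go signal, interleave cues arriving 100–200 ms later, and keep fast guesses. Plot accuracy against cue-to-saccade time for each animal and age. Regress the change in where the rising curve reaches 75%, and estimate lapses separately from each plateau. Labs report mixed results, so first verify that your curves dip and recover.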